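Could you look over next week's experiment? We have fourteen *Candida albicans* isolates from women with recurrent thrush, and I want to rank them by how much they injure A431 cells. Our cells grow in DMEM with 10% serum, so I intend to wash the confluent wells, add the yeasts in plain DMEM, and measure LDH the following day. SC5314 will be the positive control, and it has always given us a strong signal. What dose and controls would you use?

Change the infection medium first. Most vaginal isolates make few hyphae in serum-free DMEM and may cause no reproducible damage, while the unusually filamentous SC5314 still performs well.

Starve the monolayers overnight in serum-free RPMI-1640. Next day, use serum-free, phenol red-free RPMI for both the wells and the inoculum. Add one yeast per 100 epithelial cells and incubate for 24 hours at 37°C in 5% CO₂. Put uninfected and SC5314 wells on every plate. Before committing all fourteen isolates, confirm that a few form hyphae and repeatedly release LDH above background.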